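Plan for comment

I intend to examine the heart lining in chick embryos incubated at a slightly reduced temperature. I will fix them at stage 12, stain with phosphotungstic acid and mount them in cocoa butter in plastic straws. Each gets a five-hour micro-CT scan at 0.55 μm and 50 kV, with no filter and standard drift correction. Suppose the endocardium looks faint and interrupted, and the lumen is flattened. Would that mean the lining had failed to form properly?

Review

No, because a normal embryo could look like that under this protocol. At this resolution, bare straws can yield weaker endocardial signal, softer boundaries and more collapsed membranes than wrapped ones, probably because heat radiating from the source disturbs the tissue. Your drift correction will bring whole images back into register, but it will leave any change of shape in the data.

I would revise the plan in these ways.

1. Keep the cocoa butter for its even background, and use a 4 mm straw.
2. Put three layers of aluminised Mylar, totalling about 120 μm, around every straw, including those of normally incubated controls. This is the main change.
3. Set the exposure on a wrapped sample. The film filters the beam a little, which could itself contribute to better signal and sharpness.
4. Continue with reference-scan drift correction. Together, these measures resolve the endocardium at 0.5–0.6 μm on a Skyscan 1272 run at 40–60 kV with no internal filter.
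5. Before the main series, scan a spare with the film and then without it, and a second spare the other way round, all at the same settings. Go by edge definition and signal, as collapse from one scan may remain in the next. Keep the film if it wins twice, and drop it if bare scans match it twice. If the later scan always loses, suspect accumulating damage that could mask a benefit.

Treat the flattened lumen separately. Shrinkage and lumen collapse occur in wrapped embryos too, possibly owing to the stain's high osmolarity or some other stage of preparation. Record heart shape by confocal microscopy before you prepare the embryos for CT.

Go ahead with these changes, and pursue a developmental explanation only if the gaps persist under conditions that show a continuous lining in controls.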